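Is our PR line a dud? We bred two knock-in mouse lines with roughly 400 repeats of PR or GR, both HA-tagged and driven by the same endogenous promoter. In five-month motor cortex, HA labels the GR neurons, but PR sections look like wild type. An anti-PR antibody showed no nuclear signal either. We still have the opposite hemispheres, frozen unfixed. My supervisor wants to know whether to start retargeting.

Keep the line for now. Long polyPR made from an endogenous promoter can give exactly this picture while being expressed. Your two negatives are not independent, since each depends on accessible epitope in fixed tissue. The GR staining only validates the HA procedure, and the nuclear expectation comes from short, overexpressed repeats.

The deciding material is in your freezer. Reserve some for RNA, and homogenize the rest in RIPA containing 2% SDS. Sonicate, centrifuge for 20 minutes at 13,000g at room temperature, and test the supernatant by PR electrochemiluminescence sandwich immunoassay. Include wild-type and GR brain.

Also compare transcripts by quantitative RT-PCR, priming across an upstream exon junction and within the tag. Use 2^(−ΔΔCt), normalizing to a housekeeping gene and then to GR mice.

If the lysate is positive, report expression with unknown localization, show the blank images alongside, and keep phenotyping. If it is negative, check assay sensitivity and repeat integrity before retargeting. Evidence for this behavior is narrow, its cause is unresolved, and no staining fix is established.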